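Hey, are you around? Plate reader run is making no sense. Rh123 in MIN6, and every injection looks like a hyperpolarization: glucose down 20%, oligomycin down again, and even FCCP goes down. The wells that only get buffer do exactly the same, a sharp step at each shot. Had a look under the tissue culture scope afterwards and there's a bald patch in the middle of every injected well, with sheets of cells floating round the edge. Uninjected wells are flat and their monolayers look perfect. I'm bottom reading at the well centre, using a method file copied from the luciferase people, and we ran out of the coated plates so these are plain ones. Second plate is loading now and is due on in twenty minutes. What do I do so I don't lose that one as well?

The injector is blasting the cells off right where you read, so don't run that method again. Luciferase protocols inject fast, and MIN6 grip plain plastic poorly. That explains the bald patches and the drops with buffer.

The safest fix for this plate is to add by hand. Turn off the injectors and any shaking, and wash out the dye gently, leaving a little liquid behind each time. Read five minutes of baseline, pause, and run 20 to 25 µL of warm concentrated stock slowly down the wall with a multichannel. The responses take minutes, so you'll miss little. Give each well one treatment, then FCCP, and use multipoint reading if available.

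If you must inject, use the lowest speed and about 10 µL. Try either method now on plate one's uninjected wells, then check them under the scope. Buffer should leave a nearly flat trace and an intact monolayer. With quench loading, glucose should lower the signal and FCCP raise it.

If cells still lift, make one gentle addition per well and compare before and after against buffer wells, excluding any with holes. If you need more time, wash plate two on schedule and let it wait in warm low-glucose buffer for ten minutes.

Discard plate one's injected traces, and coat the next plates yourself with poly-D-lysine.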